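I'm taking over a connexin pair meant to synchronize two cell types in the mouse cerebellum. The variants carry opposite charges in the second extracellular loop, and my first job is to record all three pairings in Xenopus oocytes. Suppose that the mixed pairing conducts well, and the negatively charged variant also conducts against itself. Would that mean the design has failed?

I'd be judging performance in one organism from behaviour in another. Selectivity needn't belong to the protein alone, since the surrounding cell may influence it.

The current would be real for frog oocytes, but my specification concerns mice. An engineered connexin can self-couple in oocytes and show no detectable self-coupling in mammalian cells or animals. That's one unexplained case, so mine might still leak, but declaring failure could waste a usable pair.

I would record "unresolved" and test in mammalian cells. First comes the flow cytometry docking assay in HEK293FT cells, about six replicates against known incompatible pairs, with membrane localization checked. Then comes dual patch clamp, about ten pairs per condition, in cells without Cx43 or Cx45. If only the mixed pairing rises above background, the design advances. If the variant couples with itself there too, I redesign it.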